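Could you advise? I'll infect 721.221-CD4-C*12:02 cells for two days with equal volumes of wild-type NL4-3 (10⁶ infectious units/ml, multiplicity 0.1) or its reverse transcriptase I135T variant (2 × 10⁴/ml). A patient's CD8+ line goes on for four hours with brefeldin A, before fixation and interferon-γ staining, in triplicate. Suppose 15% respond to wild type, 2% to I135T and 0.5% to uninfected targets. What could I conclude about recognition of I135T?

Let's imagine we report that I135T escapes recognition and later learn that the T cells see it perfectly well. The uninfected background was low, wild type gave a strong response and the triplicates agreed. What could those controls have missed? None of them tells us how many targets in the mutant wells were making antigen.

So we work back to the inoculum. We added equal volumes, but the titres differ fiftyfold. Wild type goes in at a multiplicity of 0.1 and I135T at 0.002, which initially infects about 10% and 0.2% of cells. Two days allows only a round or two of spread. That won't close the gap, and if the low titre reflects a replication defect, it may widen it.

Is that enough to explain our result? Subtracting background gives 14.5% against 1.5%, roughly a tenfold difference in response from a fiftyfold difference in input. In four hours, a T cell has to meet an infected target to respond, and in the mutant wells those will be scarce. We shouldn't expect strict proportionality, since one target can stimulate several T cells and the wild-type response may be nearing saturation. Still, unequal infection could easily produce the entire drop. For the same reason, we can't divide by the dose and claim that the mutant is recognised better.

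We therefore cannot conclude that I135T reduces recognition. The low response most likely reflects too few infected targets, and 2%, if reliably above background, suggests that the line sees mutant-infected cells to some extent. We should repeat with matched infection, concentrating the mutant or diluting wild type fiftyfold as part of a dose series, and stain targets for intracellular p24 at the time of coculture. Then we compare responses at equal percentages of p24-positive cells. Titrating both peptides would test recognition directly, although only the matched infection also captures effects on processing.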